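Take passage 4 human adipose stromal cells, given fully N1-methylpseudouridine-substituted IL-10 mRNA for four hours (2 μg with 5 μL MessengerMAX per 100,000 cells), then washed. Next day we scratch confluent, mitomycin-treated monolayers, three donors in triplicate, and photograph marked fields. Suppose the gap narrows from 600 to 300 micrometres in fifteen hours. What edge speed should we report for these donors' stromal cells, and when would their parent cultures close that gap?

Let's start with the arithmetic. The gap loses 300 micrometres in fifteen hours, or 20 micrometres per hour. Two edges share that distance, so each advances at 10 micrometres per hour.

Now suppose our prediction for the parent cultures failed, although all three donors agreed. We would look back to the transfection, because every well received it and their agreement cannot reveal a shared effect. Lipid and foreign RNA can stress cells, trigger interferon and slow movement. For the parents to close in 24 hours instead of 30, our treatment would have to cost a fifth of their speed. The dose is substantial, but full N1-methylpseudouridine substitution greatly reduces innate sensing, exposure lasts only four hours, and the washed cells recover overnight and form confluent sheets. A small effect is plausible, but a large one is unlikely.

Could the IL-10 itself speed them up? It will still be secreted during our assay, but its ligand-binding receptor chain is expressed mainly on immune cells and only weakly on stromal cells. We have little reason to expect a strong autocrine push, and our speed is ordinary for this cell type.

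We should also consider mitomycin, since parents free to divide could fill the gap somewhat sooner. With doubling times of roughly two days or more, and slower growth at confluence, division should be secondary to migration, and matching the mitomycin treatment removes that difference.

So we report about 10 micrometres per hour per edge, stating that it was measured in IL-10 mRNA-transfected, mitomycin-treated cells. We expect the parent cultures to behave similarly under the same assay conditions, closing a 600 micrometre gap roughly 30 hours after scratching, or fifteen hours beyond our last photograph. That time is an extrapolation assuming steady speed, so a few hours either way would be unsurprising.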